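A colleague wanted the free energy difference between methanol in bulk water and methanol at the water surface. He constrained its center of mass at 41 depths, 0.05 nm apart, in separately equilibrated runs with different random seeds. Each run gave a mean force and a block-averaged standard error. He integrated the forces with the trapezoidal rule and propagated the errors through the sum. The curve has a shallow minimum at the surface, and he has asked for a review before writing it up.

The profile comes from the trapezoidal rule, whose weights depend only on the grid spacing. The standard errors therefore set the error bars without influencing the curve, and his use of them is appropriate.

Block errors can mislead when they serve as the entire noise in a Gaussian process whose kernel is being learned. That noise must also cover mismatch between kernel and data, or the length scale may shrink to follow every residual. The remedy there is to infer a noise variance for each kind of observation along with the kernel. This calculation has neither a kernel nor a fitted length scale, so he can complete it in the ordinary way.

1. Discard the equilibration period at each depth, and confirm that the two halves of the remaining run give compatible forces.
2. Lengthen the blocks until the standard error sᵢ levels off, keeping enough blocks to estimate it reliably.
3. Convert each force to a free energy slope gᵢ, checking the program's sign convention. Slopes in bulk water should be zero within error.
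4. Starting in the bulk, compute ΔG = h(g₀/2 + g₁ + … + gₙ₋₁ + gₙ/2), with h = 0.05 nm and point n at the surface minimum.
5. Because the runs are independent, use Var(ΔG) = h²(s₀²/4 + s₁² + … + sₙ₋₁² + sₙ²/4). Its square root is the standard error.
6. Repeat the integration between common endpoints using every second depth. A change that is small beside the standard error suggests that the grid is fine enough. Otherwise, add depths where the force changes quickly.

The report should state where the profile was set to zero and explain that the error bars describe sampling uncertainty for this force field. If these routine checks pass, he can write up the result as it stands.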